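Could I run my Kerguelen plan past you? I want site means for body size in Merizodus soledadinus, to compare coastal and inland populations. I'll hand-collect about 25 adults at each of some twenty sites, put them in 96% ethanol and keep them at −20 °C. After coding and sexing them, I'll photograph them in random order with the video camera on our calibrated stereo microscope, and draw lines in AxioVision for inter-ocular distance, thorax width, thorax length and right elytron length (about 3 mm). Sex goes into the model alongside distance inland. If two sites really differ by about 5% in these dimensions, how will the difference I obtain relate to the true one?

Let's start with what we actually measure, which is the projected distance between two landmarks on hard cuticle. Besides true size, that responds to where we click and how the beetle is tilted. A 5% difference is 150 µm on a 3 mm elytron, and roughly 30 to 50 µm on the smaller dimensions. At a few micrometres per pixel, we might misplace a line by roughly 10 to 20 µm, and a 10° tilt shortens it by about 1.5%. Averaging 25 animals cuts the random part fivefold. To hide the difference, individual errors would need to approach 10%, far beyond what we expect. Because the beetles are coded and photographed in random order, these errors add scatter without favouring a site or shrinking the difference.

Could something else give us the same signal? Ethanol can shrink or distend soft tissue, which would matter for total body length, but we are measuring rigid parts whose size is fixed once the adult hardens, and all are stored alike. An uneven sex ratio could also shift a mean, but sex is in our model. Hand collecting might favour larger beetles, though that preference would have to be strong and differ between sites to produce 5% among such similar-sized adults.

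Now suppose the sites did not differ at all. If individuals of one sex vary by roughly 4 to 5%, measurement error included, each site mean has a standard error near 1%, and the difference between two has one of about 1.1 to 1.4%. We would commonly see gaps of 1 or 2%, but rarely 5%.

So we should obtain an essentially unbiased estimate of the true difference. A real 5% will usually come out between about 3.5 and 6.5%, and about nineteen times in twenty between roughly 2.5 and 7.5%, with most of that spread coming from which beetles we happen to collect. The plan works as it stands.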